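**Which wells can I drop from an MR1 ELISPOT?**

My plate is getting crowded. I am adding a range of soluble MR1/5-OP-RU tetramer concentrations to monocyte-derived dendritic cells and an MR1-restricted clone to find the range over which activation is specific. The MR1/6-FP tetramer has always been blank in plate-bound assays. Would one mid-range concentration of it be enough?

Keep a 6-FP partner for every 5-OP-RU dose, with dendritic cells in the wells. These cells ingest the tetramer, and a control that is blank when plate-bound can trigger the clone at the highest concentrations. One middle dose would miss that and make your specific range look too wide.

Draw the full control curve against cocultures given no reagent, and work where it stays level while 5-OP-RU responds below saturation. The upturn is documented for just one clone, so let your own series show whether and where it begins.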